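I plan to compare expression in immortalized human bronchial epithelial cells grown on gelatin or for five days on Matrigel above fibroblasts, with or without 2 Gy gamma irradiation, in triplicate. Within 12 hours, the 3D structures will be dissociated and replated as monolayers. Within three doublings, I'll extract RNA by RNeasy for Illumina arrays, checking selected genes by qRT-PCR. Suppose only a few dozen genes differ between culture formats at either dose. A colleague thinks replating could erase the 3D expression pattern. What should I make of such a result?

An expression array records the RNA present when the cells are lysed. Much of what distinguishes cells in 3D culture is maintained by their current surroundings, including matrix contact, polarity, cell junctions and signals from the fibroblasts. Dissociation removes those inputs. Signalling changes within minutes to hours, and most mRNAs have half-lives of hours, whereas three doublings take roughly three days or more. That is enough time for most transcripts to be replaced several times.

Your colleague is therefore very likely right. At harvest, you would be comparing two monolayer cultures with different histories, and a short gene list is what you would expect even if the original cultures differed greatly. It would not show that 2D and 3D cells are similar, or that they respond similarly to 2 Gy, since much of the acute radiation response would also have subsided.

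The few dozen genes could reflect a lasting memory of 3D growth, recovery from dissociation, selection of cells that reattach well, or fibroblast carryover. Confirming them by qRT-PCR on the same RNA would not recover the differences already lost.

To compare the formats themselves, lyse the structures directly, or after brief cold recovery from the Matrigel, keeping the fibroblasts separate. Harvest the gelatin cultures at the same times after irradiation, with matching unirradiated controls. If persistence interests you, keep the replated samples as an additional arm and replate the gelatin cells in the same way.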